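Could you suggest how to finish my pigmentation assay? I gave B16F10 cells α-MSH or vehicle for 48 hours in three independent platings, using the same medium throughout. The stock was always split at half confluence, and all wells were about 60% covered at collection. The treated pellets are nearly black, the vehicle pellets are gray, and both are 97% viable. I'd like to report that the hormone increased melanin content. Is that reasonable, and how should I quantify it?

Measure melanin per unit of protein, and compare each treated sample with its own vehicle control. Your reading of the color is reasonable.

Blackening is a concern when B16F10 cultures reach about 80–100% confluence. Crowding then darkens the cells by itself and goes with weaker tumor formation, even at high viability, so such a culture needs replacing. Your cells never got beyond about 60%, which rules out overgrowth. You have no reason to thaw again, and the standard assay applies.

1. Wash the cells in PBS, and set aside a known fraction of each sample for a protein assay.
2. Dissolve the remainder in 1 M NaOH with 10% DMSO at 80 °C for an hour.
3. Read absorbance at 405 nm against a reagent blank and synthetic melanin standards in the same solvent.
4. Divide melanin by protein, allowing for the fractions used.
5. Calculate the treated-to-vehicle ratio for each plating, and report all three with their geometric mean.

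Ratios consistently above one will support your statement that α-MSH raised cellular melanin.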